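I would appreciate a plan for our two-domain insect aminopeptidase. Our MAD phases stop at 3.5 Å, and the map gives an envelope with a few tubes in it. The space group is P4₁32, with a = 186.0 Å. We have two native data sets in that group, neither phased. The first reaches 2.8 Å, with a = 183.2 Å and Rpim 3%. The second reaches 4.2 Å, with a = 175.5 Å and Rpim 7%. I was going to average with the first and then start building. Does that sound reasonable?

Your best-diffracting native is also the one nearest in cell to the MAD crystal, with an edge only 1.5% shorter. That makes your choice straightforward, so go ahead.

The sharpest crystal becomes a risky partner when it has shrunk substantially, because its domains may have moved too far for one operator to match them. One would then average with a closer crystal first and reach the sharp one through separate domain searches. Here the large contraction, nearly 6%, belongs to your poorer set, which you can leave aside.

Apply density modification to the MAD map, fit provisional helices into the tubes and enclose them in a mask. Give DMMULTI the amplitudes and sigmas of the 2.8 Å native. Begin with the molecule placed identically relative to the symmetry axes, and refine that operator. The modest cell difference can still provide useful phase information. Extend the phases in small steps to 2.8 Å, checking that connectivity improves in both domains. Then build into the native map and validate with Rfree.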